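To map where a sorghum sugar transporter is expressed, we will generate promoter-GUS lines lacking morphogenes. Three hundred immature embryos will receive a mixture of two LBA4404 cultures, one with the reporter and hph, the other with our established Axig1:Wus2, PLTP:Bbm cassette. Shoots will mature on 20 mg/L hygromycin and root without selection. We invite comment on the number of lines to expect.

The cassette is established for a task in which the cell making the signal is also the one responding. This proposal separates the two. When a product must reach other cells, an expression level that used to be adequate may no longer be.

Here the reporter-only cells rely on WUS from neighbours, made under the weak Axig1 promoter. The applicants should expect few lines, possibly none, leaving nothing to stain. Promoter weakness is the likely reason, though unproven.

I recommend replacing the helper with one in which strong PLTP drives Wus2 as well as Bbm, at one part to nine of reporter culture. Three hundred embryos might then give roughly thirty independent, morphogene-free events, or half that with an unfavourable batch. The applicants should screen regenerants by PCR, and budget for discarding the 30–50% of reporter-positive plants that also carry morphogenes.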